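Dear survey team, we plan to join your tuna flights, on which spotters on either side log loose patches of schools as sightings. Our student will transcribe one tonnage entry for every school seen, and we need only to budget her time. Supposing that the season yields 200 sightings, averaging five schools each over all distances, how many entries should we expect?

Dear colleagues,

You are multiplying by a unit whose limits an observer chooses, and when several things pass as one, the count drops while the contents of each swell. In single-cell sequencing, for instance, a well labelled as one white blood cell can carry extra transcripts, probably from an unnoticed red cell.

Our spotters may likewise divide nearby patches and merge distant ones. That does harm when a detection function interprets the scarcity of far sightings as missed fish. For a biomass estimate, we would first plot total schools and tonnage by distance band, and use a strip transect if they were flat.

You, however, need only the schools seen, and regrouping preserves that sum. Two sightings of five make as much typing as one of ten. Multiply as usual, and expect about 1,000 entries.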